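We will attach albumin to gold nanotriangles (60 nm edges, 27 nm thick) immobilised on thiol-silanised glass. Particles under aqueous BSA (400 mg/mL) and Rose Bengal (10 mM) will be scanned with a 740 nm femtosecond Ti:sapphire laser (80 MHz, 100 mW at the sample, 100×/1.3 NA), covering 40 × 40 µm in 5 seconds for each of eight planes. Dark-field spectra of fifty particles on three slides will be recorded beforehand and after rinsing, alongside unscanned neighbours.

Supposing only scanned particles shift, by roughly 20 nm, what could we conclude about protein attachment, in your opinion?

Multiphoton crosslinking of BSA with Rose Bengal was developed for nearly transparent solutions on glass, where little energy is absorbed and the substrate stays unchanged. Gold nanotriangles lack both properties. They absorb strongly, and their sharp tips, which largely set the resonance, round off well below the melting point of bulk gold.

Your 100 mW at 80 MHz gives 1.25 nJ per pulse. Over a focal spot about 0.7 µm across, that is roughly 0.3 J/cm², whereas femtosecond reshaping of resonant gold particles typically begins around a few mJ/cm². Your resonance probably lies to the blue of 740 nm, but even tenfold weaker absorption leaves you well above that level. Each particle also receives roughly 100,000 pulses per in-focus pass. I would expect tip rounding, possibly with melting, bubbles or detachment. Modest rounding alone can shift the resonance by tens of nanometres towards the blue.

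Protein would shift it towards the red, and 20 nm is plausible for a thick, dense coating. However, this exposure can also crosslink BSA throughout the scanned volume, and hot gold can coagulate it, so a red shift could mean that the particles are simply embedded in a deposit. Unscanned neighbours control for passive adsorption and rinsing, but experience neither the heating nor the crosslinking.

A 20 nm shift confined to scanned particles would therefore show a laser-induced change, without establishing attachment. I think reshaping is the likeliest main contributor. A blue shift would support that, while a red shift would suggest deposited material on a particle whose shape may also have changed. Scan particles identically in protein-free solution, with and without Rose Bengal, and compare their shapes by SEM or AFM. Then reduce the power until those controls stay unshifted, probably around a milliwatt or below, and confirm protein independently, for example by antibody labelling.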